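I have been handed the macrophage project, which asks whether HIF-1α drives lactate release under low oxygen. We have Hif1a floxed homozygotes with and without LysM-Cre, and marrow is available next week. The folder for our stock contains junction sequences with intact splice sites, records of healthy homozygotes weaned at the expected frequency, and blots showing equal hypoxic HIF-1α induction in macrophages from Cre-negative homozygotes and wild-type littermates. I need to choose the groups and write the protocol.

The standard design compares floxed littermates with and without Cre, and it fails when the insertion has already disabled the gene. I remember that the Atf4 floxed allele MGI:4360510 was found, in one colony at least, to be null without Cre because its loxP cassette disrupts the first splice donor. Its supposed controls already lack ATF4. With an untested line, I would therefore sequence the junctions and compare induced protein in Cre-negative homozygotes and true wild types.

Our folder already holds that comparison, for this stock, in my cell type and under my stimulus. The homozygotes induce the protein normally, so they are sound controls. I will use the ordinary littermate design without repeating the workup.

1. I will genotype the mice and choose Cre-positive and Cre-negative homozygous littermates, balanced for sex.
2. I will grow macrophages from each animal separately and plate them at equal density, handling both genotypes in every batch.
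3. I will give them fresh medium and split each culture between normal and low oxygen, using the exposure recorded with the existing blots.
4. I will collect the medium and lyse the cells quickly, since HIF-1α disappears within minutes of reoxygenation.
5. I will blot for HIF-1α to see how completely Cre has removed it, subtracting background and normalizing for loading. Incomplete deletion would weaken any effect.
6. I will measure lactate, subtract the value for cell-free medium, and normalize to cell protein.
7. For each mouse, I will subtract lactate release in normal oxygen from release in low oxygen. I will compare that increase between genotypes and report a confidence interval, counting mice as the replicates.

If the protein is lost and the increase is smaller with Cre, I will conclude that HIF-1α contributes to the response. I can book the chamber now.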